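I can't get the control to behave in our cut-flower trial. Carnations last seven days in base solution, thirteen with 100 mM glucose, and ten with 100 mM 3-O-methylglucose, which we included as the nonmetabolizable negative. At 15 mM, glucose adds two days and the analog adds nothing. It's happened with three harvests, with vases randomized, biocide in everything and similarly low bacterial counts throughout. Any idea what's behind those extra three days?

My best bet is an osmotic effect. 3-O-methylglucose is barely metabolized but is taken up, so at 100 mM it can help petals hold water, while 15 mM is probably too little. Glucose would provide both that benefit and fuel.

1. Run 100 mM mannitol or sorbitol beside your existing treatments, matching osmolality. About ten days would support osmosis, leaving roughly three attributable to glucose itself.
2. Weigh stems and vases daily, and measure petal sap osmolality around day five. Polyols may enter cells less readily, so if only the analog helps and it raises sap osmolality, internal accumulation is likely.
3. If neither fits, assay the analog for contaminating glucose, though three days would take substantial contamination.

Keep the analog, but report it as your osmotic control.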